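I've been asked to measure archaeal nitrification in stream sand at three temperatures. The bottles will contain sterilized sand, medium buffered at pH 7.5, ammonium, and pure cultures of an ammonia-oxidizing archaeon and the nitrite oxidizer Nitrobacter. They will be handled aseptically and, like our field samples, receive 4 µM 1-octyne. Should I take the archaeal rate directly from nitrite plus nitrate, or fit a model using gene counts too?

Acidification is the usual concern, but the buffer deals with it. What gives me pause is assigning everything in an inhibited bottle to the uninhibited group. Disabled things can retain activity, as when an antibody without its sugars still prompts immune cells to kill. In natural sediment, ammonia-oxidizing bacteria can keep working under octyne and inflate the archaeal rate.

That requires such bacteria to be present, however. My sand starts sterile, and the only bacterium I add oxidizes nitrite and cannot oxidize ammonia. However poorly octyne performs, there is no bacterial ammonia oxidation to escape it. I'll take the slope of nitrite plus nitrate at each temperature and report it as the archaeal rate under these conditions.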